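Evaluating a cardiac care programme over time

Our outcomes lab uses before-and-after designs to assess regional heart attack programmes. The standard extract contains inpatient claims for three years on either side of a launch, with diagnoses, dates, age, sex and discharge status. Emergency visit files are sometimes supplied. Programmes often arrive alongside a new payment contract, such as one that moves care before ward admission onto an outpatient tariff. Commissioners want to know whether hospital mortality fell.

1. Establish how deaths shortly after arrival were billed in each period. If they moved to outpatient claims, inpatient mortality will fall even when nobody extra survives.
2. Plot the monthly share of deaths occurring on day zero, because a sudden drop at the contract date suggests lost records.
3. Calculate D/N, in-hospital deaths within 30 days over inpatient cases. This suffices if recording never changed.
4. For periods that omit them, count unadmitted emergency deaths with infarction listed first, E, and use (D + E)/(N + E). These patients belong among both the deaths and the cases.
5. Without emergency files, subtract all stays beginning and ending on one date from N, and their deaths from D, in every period. This gives the periods a common starting point, although it understates mortality and conceals changes in first-day survival.
6. Report original and aligned comparisons, standardized by age and sex with fixed transfer rules, so readers can see how much alignment matters. The evidence comes from comparing two countries, so check that both corrections agree for your time series where possible.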